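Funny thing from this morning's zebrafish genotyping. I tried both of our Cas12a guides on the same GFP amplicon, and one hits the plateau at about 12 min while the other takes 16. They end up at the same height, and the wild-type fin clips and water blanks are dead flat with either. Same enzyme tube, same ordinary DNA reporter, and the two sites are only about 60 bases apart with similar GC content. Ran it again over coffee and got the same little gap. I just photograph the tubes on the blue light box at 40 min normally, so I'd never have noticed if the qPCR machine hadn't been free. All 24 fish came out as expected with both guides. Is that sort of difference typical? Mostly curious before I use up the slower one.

Yes, that's entirely typical, and you can happily use up the slower one. Two Cas12a guides on the same amplicon often differ severalfold in rate, so 12 versus 16 minutes makes yours a fairly well matched pair.

Similar GC content doesn't mean identical behaviour. The exact PAM, the bases next to it and the way the guide folds all affect how readily the enzyme loads, finds its target and starts cutting reporter. A small difference in the real concentration of the two guide stocks could do it too, and any of these would give the same gap on a repeat. The curves finish at the same height because both reactions eventually cut essentially all the reporter.

For your purposes, both have finished long before the 40 minute photograph, the negatives are flat and all 24 fish agree, so carry on as usual. If you'd ever like the result sooner, a photograph at 20 to 25 minutes should look much the same, provided you incubate at the temperature you used in the qPCR machine.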